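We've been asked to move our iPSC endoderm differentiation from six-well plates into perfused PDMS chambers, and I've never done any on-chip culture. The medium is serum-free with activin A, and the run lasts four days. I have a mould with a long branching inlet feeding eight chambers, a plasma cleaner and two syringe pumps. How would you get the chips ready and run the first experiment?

I'd use the first run to check that cells attach and activin reaches them, because a long PDMS inlet can strip protein from serum-free medium.

Cast at 10:1, cure overnight at 65 °C, punch, plasma bond to glass and autoclave. Prime with 70% ethanol and rinse thoroughly with PBS. Coat with your usual matrix for an hour at 37 °C, then condition the chip and tubing with medium containing 0.1 to 0.5% BSA or recombinant albumin. Keep albumin in the feed if your protocol allows, and avoid Pluronic, which prevents attachment.

Seed with 10 µM Y-27632 at your usual density per area. For chambers 200 µm high, 5 million cells/mL gives 100,000 cells/cm². Allow two to four hours without flow, feed gently overnight, then induce with your plate recipe, typically 100 ng/mL activin A with CHIR99021 on day one.

Start around one chamber volume per hour, multiplied by eight at the pump. Use the second pump for a cell-free chip and compare inlet and outlet activin by ELISA. Replace syringes daily, equilibrate medium in the incubator and fit a bubble trap.

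If the chip loses activin despite albumin, try coating new inlets with 0.5 wt% MPC polymer (Lipidure-CM5206) in 1:9 (v/v) ethanol/chloroform, as coating from ethanol alone may barely protect PDMS. Use a fume hood, keep it out of the chambers, where it would prevent attachment, and dry off all the chloroform before autoclaving.

On day four, stain for SOX17 and FOXA2 alongside a plate control. If differentiation lags despite good activin recovery, try brief exchanges every three hours, which let secreted signals accumulate.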